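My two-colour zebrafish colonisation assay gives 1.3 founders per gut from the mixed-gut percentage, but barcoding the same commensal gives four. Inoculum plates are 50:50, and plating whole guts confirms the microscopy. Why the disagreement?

Most likely, one founder dominates each gut and sequencing detects minor lineages that microscopy and plating both miss. A lineage at 0.5% is easy to sequence but often absent from 100 colonies, so both numbers could be right.

Check using your existing reads. Randomly assign each barcode a colour, apply your plating detection limit, and run the simulated mixed-gut percentage through your formula. Getting about 1.3 means the assays agree. If you still get nearer four, consider these:

- Barcodes may be inflated by sequencing errors, index hopping or DNA from dead cells. Merge near-identical sequences, set a cutoff from blanks and a single-barcode control, and sequence colonies washed off gut plates.
- One colour may colonise better despite the 50:50 inoculum, making mixed guts rarer and mimicking fewer founders. Single-colour guts would then mostly be the same colour. Re-estimate from green-only (G), red-only (R) and mixed (B) counts: assuming independent Poisson founders, λ = ln(1 + B/R) + ln(1 + B/G), and the mean per colonised gut is λ/(1 − exp(−λ)). If the skew is large, swap or remake the labels.
- The formula may overlook founders sharing a colour. With equal colours, n founders give a mixed fraction of 1 − 2^(1−n), so four should give about 88%, or 75% if numbers vary randomly between fish.

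If it remains unresolved, barcode both colours and run both readouts on the same guts, which also removes differences in dose and timing. Report barcode richness alongside the inverse Simpson index, since one counts the lineages present and the other reflects how many dominate.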